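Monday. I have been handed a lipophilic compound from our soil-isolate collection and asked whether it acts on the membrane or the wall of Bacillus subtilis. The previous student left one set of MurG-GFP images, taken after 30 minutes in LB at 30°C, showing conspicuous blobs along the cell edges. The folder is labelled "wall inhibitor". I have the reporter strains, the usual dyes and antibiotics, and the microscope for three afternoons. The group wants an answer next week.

I can't accept that label from blobs alone. My instinct says a depolarizer would scatter MurG, but MurG apparently binds without the potential and follows fluid membrane domains. Depolarization clusters those domains, probably through MreB. Either answer could therefore give blobs, and I need to see what is left between them.

First I'll titrate the compound, valinomycin, vancomycin and nisin to cut exponential growth by 50–70% without lysis. Valinomycin needs potassium, so I'll start near 10 µg/mL with 300 mM KCl and keep a drug-free control in that medium.

I'll treat at an OD600 near 0.3, because the starting pattern changes with growth phase, and image at 10 and 30 minutes. The early point matters, since small foci thin out with longer valinomycin treatment. Cells that have lost phase density get excluded.

My score sheet needs separate columns for large foci, small foci and cytosolic signal. Large foci with surviving small ones would resemble valinomycin. Large foci with the small ones gone would resemble vancomycin. Additional release into the cytosol would resemble nisin, which binds lipid II and makes pores. I'll set the exposure to show the faint foci, and stain with DiIC12 to see whether the fluid domains cluster similarly.

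Next I'll test depolarization with DiSC3(5) and GFP-MinD. I need both, because my compound might interfere with the dye, and some drugs move MinD without depolarizing.

Finally, I'll overlay two GFP-MreB frames taken 30 seconds apart. Complete overlap means wall synthesis has stopped, while valinomycin should leave movement. I'll judge only unclustered MreB on the membrane, since membrane-active drugs can make static clumps.

My answer will rest on the potential and movement assays. The MurG patterns are qualitative, with one drug behind each, and older work called MurG insensitive to depolarization. If my references don't reproduce them, I won't classify the compound by them.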